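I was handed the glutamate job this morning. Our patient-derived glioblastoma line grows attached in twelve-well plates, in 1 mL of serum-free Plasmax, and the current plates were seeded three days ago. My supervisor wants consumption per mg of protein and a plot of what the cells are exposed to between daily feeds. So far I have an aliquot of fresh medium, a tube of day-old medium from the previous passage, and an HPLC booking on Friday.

My first thought was to subtract one tube from the other and divide by 24. But 1 mL at about 100 µM is only 100 nmol, and these cells resemble astrocytes, with high-affinity SLC1A2 transport and glutamine synthetase. They could empty the well within about 3 hours. In that case I'd be measuring what we fed them, and my rate would be a lower bound, about eightfold too small or worse.

Joining those two points would spoil the plot as well. My working sketch will show 100 µM at feeding, an interpolated 30 to 60 µM at an hour, and the assay floor from hour 3 onward. That leaves roughly 21 hours with hardly any glutamate.

So the morning samples matter most. I'll keep our normal density and volume and collect at 0, 0.5, 1, 2, 3, 6 and 24 hours, using separate wells for each time so sampling doesn't shrink the volume. I'll run cell-free wells alongside and lyse the cells for protein.

After correcting for cell-free drift, I'll fit just the opening, roughly straight stretch. Its fall in µM per hour, times 1 mL, divided by mg of protein, gives nmol per hour per mg. The starting concentration divided by that same fall gives the time to depletion, which should roughly double if we double the medium per cell.

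Before trusting the slope, I need several points well clear of the detection limit, and little change when I refit without the last one. Failing that, I'll repeat with earlier collections or more medium. I'll read glutamine too, since a rise would fit with some glutamate being converted.

I can't take 3 hours for granted. It rests on little evidence, other labs' experience is mixed, and sparse wells or spheroids could behave differently. Friday's run will test it for our line.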